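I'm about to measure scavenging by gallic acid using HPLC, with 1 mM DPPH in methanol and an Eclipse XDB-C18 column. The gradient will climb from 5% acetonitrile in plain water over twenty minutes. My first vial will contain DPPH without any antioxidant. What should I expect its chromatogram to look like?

Expect a diminished radical peak, or possibly none, because such water-rich gradients convert a variable amount of DPPH to DPPH-H.

Keep acetic acid out, and also run that vial in isocratic 60% acetonitrile at identical flow and volume. If the gradient gives less radical (517 nm) and more DPPH-H (330 nm), inject 0.5–2.5 mM and see where their ratio levels off without detector saturation. Try working above that point first, at a final 2.5 mM if it is 2 mM. Repeat the comparison, then measure gallic acid against a DPPH-only control on your gradient.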